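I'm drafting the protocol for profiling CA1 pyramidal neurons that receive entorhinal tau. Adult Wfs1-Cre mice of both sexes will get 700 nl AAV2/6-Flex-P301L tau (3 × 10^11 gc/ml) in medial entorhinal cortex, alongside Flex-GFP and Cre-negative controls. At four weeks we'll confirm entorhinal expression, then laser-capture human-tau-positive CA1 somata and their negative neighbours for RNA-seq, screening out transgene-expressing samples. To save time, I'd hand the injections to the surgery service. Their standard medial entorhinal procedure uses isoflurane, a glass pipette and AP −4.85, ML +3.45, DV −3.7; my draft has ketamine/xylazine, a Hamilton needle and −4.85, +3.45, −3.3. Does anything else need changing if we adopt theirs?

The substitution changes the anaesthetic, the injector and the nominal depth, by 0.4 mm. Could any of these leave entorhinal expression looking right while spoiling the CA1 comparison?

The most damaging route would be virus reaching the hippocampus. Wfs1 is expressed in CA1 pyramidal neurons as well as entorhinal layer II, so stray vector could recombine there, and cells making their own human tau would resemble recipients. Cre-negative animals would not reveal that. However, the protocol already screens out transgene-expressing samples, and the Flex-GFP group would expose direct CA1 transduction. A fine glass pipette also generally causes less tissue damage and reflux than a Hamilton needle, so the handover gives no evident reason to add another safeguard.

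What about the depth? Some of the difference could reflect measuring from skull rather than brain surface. If it is real, though, the virus will reach a more ventral set of Cre-positive neurons. Do those also project to CA1? The driver selects cells by gene expression, which need not mean identical wiring at every level, and the entorhinal check would pass wherever their axons went.

Argument cannot say whether 0.4 mm is enough to matter. The empirical answer is that it can be. With this driver and vector, −3.3 can send tau to CA1 and subiculum with little in the dentate gyrus, whereas −3.7 can send it to the dentate and leave CA1 more weakly labelled. The evidence is thin and the cause unproven, but those CA1 cells are the whole material for your sequencing. Staining both subfields for human tau four weeks after injecting a few mice at each depth would show whether it happens in your colony.

Keeping your depth avoids that delay. Hand the injections to the service with their isoflurane and glass pipette, but specify AP −4.85, ML +3.45, DV −3.3 for every group, and confirm that they measure depth from the same zero as you.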